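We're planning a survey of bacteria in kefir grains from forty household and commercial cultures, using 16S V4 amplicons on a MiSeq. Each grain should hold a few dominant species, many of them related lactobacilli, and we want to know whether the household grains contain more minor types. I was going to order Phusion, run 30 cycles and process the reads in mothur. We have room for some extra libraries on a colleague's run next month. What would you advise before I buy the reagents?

Use that spare room to choose your enzyme by how many chimeras it makes. Hybrids of your dominant lactobacilli would be counted as minor types, which are exactly what you want to compare.

Phusion is a good choice for limiting base errors, but that doesn't ensure few chimeras. For V4 from a simple mock at 30 cycles, it can have half the error rate of AccuPrime and about eight times the chimeric reads. Software then treats the two faults unevenly. Preclustering at 2 nt can reduce base errors about tenfold in a simple community, whereas UCHIME can overlook as many as half the chimeras. Nobody should assume that the enzymes rank identically on kefir, so test them on something close to it.

1. Make or buy a mock community with known 16S sequences, preferably including several related lactobacilli.
2. Get small packs of Phusion, AccuPrime and KAPA HiFi. The last two give around 1–2% chimeras on a V4 mock at 30 cycles. KAPA makes fewer base errors than AccuPrime, though informal experience suggests it can give poor yields and primer dimers, so look at a gel.
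3. Amplify the mock with each enzyme at 30 and 25 cycles. Quantify the six products and put them on your colleague's run.
4. Before removing chimeras, use seq.error to compare the reads with every chimera that the references could form. Then count how many of those your normal filter misses, and record the denoised error rate.
5. Try the shorter program on a few grain extracts. Fewer cycles mean fewer chimeras, but 15 is likely to leave you short of product.

Buy AccuPrime or KAPA if it clearly beats Phusion on chimeras, yields about as much and leaves errors you can accept. If neither does, buy Phusion. Run all forty grains with that one enzyme at the lowest workable cycle number.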